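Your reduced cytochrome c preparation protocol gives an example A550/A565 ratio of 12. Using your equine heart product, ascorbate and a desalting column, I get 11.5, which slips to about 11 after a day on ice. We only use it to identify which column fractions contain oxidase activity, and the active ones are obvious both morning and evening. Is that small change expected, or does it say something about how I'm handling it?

That small change is expected, and your handling sounds fine. The ratio of 12 is an example, and both 11.5 and 11 indicate well reduced cytochrome c. Once the ascorbate is removed, it slowly reoxidises in air. A565 is also small enough that a slight baseline shift can move the ratio this much.

For identifying active fractions, carry on as you are, keeping the tube capped and on ice. If the ratio falls below about 10, you can reduce and desalt it again. To save repeating the preparation, freeze single-use aliquots at −80 °C straight after desalting.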